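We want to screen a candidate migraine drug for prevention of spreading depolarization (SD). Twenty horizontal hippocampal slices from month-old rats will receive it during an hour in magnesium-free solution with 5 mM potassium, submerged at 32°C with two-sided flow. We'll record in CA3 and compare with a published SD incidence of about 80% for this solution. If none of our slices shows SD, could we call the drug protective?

Your untreated baseline would come from someone else's preparation. Whenever a comparison is made that way, every difference between the preparations gets counted as an effect of treatment. Spontaneous events are especially vulnerable, since they can be common in one system and nearly absent in a close relative.

An incidence of 80% describes mouse slices with flow on both sides. Yours are submerged rat slices, which give little or no SD without any drug, even from young animals, and instead give seizure-like events about three quarters of the time. An inert compound would therefore look completely protective, and you might advance it on no evidence.

So no, you couldn't. Spontaneous SD in this solution is largely set by species and chamber, and you need a combination that gives the drug something to prevent. Use 350 μm mouse slices with 5–7 mL/min above and below. Keep that flow identical between groups, since top-only flow by itself lowers incidence to about 20%, probably through poorer oxygenation. Assign slices from each animal to drug or vehicle, record from CA3 for the whole hour, and score both kinds of event. Claim protection only if your vehicle slices show SD and the treated ones show clearly less. If you have to stay with rats, use a true interface chamber or trigger SD with focal potassium, again with your own vehicle controls.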